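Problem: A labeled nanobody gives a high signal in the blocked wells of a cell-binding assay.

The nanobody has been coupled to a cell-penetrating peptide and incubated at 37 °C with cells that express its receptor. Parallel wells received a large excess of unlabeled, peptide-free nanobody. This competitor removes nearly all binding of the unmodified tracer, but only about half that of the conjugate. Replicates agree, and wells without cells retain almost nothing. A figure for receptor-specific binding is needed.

The tracer carries a cell-penetrating peptide, yet the competitor has been tested only on cells with the receptor. Such conjugates also stick to receptor-negative cells, and even peptide-free nanobody can reduce that binding. Total minus blocked would credit this loss to the receptor. Neither clean empty wells nor a blocker plateau excludes it.

Remedy: Assay positive and negative cells, ideally a knockout of the same line, each with and without competitor. Match cell amount, concentrations, time and temperature. Include the unmodified tracer, which should barely bind the negative cells. With counts expressed as percent of added activity, calculate:

Specific binding = (total − blocked) on positive cells − (total − blocked) on negative cells.

Propagate all four errors. If the blocked value is higher on positive cells, titrate the competitor on both lines and call the estimate approximate. If negative cells show no drop, ordinary subtraction is enough.

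This correction rests on limited evidence and has not been validated, so check each conjugate. Without negative cells, report only "blockable" binding, and do not present it as a minimum.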